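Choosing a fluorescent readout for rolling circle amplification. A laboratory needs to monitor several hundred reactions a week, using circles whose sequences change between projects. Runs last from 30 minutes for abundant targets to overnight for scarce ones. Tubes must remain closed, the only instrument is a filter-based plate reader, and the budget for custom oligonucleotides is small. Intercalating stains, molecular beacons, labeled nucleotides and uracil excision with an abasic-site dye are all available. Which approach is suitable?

An intercalating stain is the best default. It works with any circle, needs no custom oligonucleotides, costs little per well and can be read in a sealed plate with standard fluorescein filters.

Start with EvaGreen at 1× in 20 µL reactions, and compare it with SYBR Green II at 0.5 to 1×, which responds well to single-stranded product. Titrate once, because excess stain inhibits the polymerase. Use black plates with optical seals at 30 °C, reading every minute or two for short runs and every ten minutes overnight. Fix the gain using a completed reaction, and quantify by initial slope or time to threshold, since endpoints can saturate. Brightness depends on how the product folds, so each new circle needs its own standards.

The main weakness is that stains also report nonspecific synthesis, which matters most for scarce targets run overnight. Include no-target and no-ligase controls on each plate. If these rise too early, remove unligated DNA with exonucleases I and III, inactivate them, and add fresh primer before sealing the amplification reaction.

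If background still limits sensitivity, use a molecular beacon for those assays. Where the circles can share a constant backbone segment, one beacon serves every project, so it is worth designing that segment in now. A 2′-O-methyl beacon resists the proofreading activity of phi29 polymerase.

The other options fit less well. Ordinary labeled nucleotides fluoresce whether or not they are incorporated, so they need a separation step that means opening the tubes. Uracil excision with an abasic-site dye also avoids custom probes, but adds an enzyme, expense and optimization while still reporting nonspecific product. Its ratio of dUTP to dTTP would need titrating for each circle and run length, since high ratios give signal sooner but very low ones can end up brighter in long runs.

Before the first overnight experiment, run a sealed plate containing only stain and DNA for the same duration. This reveals evaporation, condensation and bleaching, all of which can be mistaken for reaction kinetics.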